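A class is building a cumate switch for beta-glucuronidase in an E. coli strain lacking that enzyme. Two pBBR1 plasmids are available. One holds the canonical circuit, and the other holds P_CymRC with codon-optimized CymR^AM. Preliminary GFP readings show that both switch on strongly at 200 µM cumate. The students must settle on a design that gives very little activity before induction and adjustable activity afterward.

Question 1. Most people would first pick the evolved CymR^AM circuit. Why does it fall short here?

Strong induction says little about the off state. On pBBR1, the repressor's S110G and A171V substitutions elevate uninduced expression and narrow the adjustable range. Lying outside the DNA-binding domain does not make them harmless. The evolved protein is better suited to jobs where detecting low doses matters most.

Question 2. What should the students build?

They should keep P_CymRC and the engineered cassette, including its codon optimization, and reinstate serine 110 and alanine 171. A171V contributes more leak, but S110G alone also raises it, so both must go. The resulting circuit, with the repressor called CymR^GV, is expected to be tighter than either starting plasmid.

Question 3. How can they confirm the choice?

Support is limited to one backbone and two species, so they should compare all three circuits directly. They should test solvent alone and a few micromolar to roughly 200 µM cumate, dividing blank-corrected fluorescence by blank-corrected OD600. They should then blot uninduced cells and assay glucuronidase against an enzyme-free control, because activity can reveal leak that GFP and blots miss.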